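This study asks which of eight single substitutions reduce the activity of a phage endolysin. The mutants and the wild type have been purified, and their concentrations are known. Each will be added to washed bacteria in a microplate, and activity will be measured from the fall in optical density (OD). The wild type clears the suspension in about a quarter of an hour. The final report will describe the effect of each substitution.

A 20-minute comparison of slopes could label active mutants as inactive. An impaired endolysin may lag for over an hour, then lyse rapidly and kill about as well as wild type.

We will therefore record for at least three hours, and longer if any curve has not leveled off. That duration rests on limited evidence, so our slowest mutant will determine later run lengths. Wells will start near OD 0.6 with equal enzyme concentrations, and will be read every minute and shaken briefly every five.

After correcting for decay in enzyme-free wells, we will fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], where A1 and A2 are the upper and lower plateaus, t0 is the midpoint and τ is the width. Lag, t0 − 2τ, and maximal rate, (A1 − A2)/(4τ), will be separate outcomes, each shown beside wild type.

For immediate declines, we will measure the steepest slope and mark the lag unresolved. Unfinished curves will not be fitted. Viable counts against time-matched controls at one and three hours will distinguish delayed killing from lost activity.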